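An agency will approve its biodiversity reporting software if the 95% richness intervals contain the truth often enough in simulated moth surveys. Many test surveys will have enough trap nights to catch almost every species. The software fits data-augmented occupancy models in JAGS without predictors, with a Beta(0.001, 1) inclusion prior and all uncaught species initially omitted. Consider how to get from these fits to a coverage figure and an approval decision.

Compare chains from opposite starting points before scoring any interval whose richness R-hat stays above 1.1.

Question 1. How is that comparison made?

Add a chain that begins with all uncaught moths included and has the usual burn-in. Build a richness frequency table for each chain, and assess community occupancy and detection on their own. An interval is ready to score when those parameters converge and all chains settle near the caught total, with only passing excursions. Keep its distribution and R-hat in the record.

Question 2. Why not just discard or prolong the high-R-hat fits?

The worst values here belong to almost complete surveys, so discarding them tilts coverage towards poorer surveys. Prolonging them can fail even at 200,000 samples per chain when just the last quarter is saved.

Question 3. What if chains stick at different totals, but their pooled interval contains the truth?

That earns no credit, because its width reflects where the chains happened to stick. Report the share of such fits beside coverage. Approve the software only if it flags those intervals and meets the coverage target on the rest.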